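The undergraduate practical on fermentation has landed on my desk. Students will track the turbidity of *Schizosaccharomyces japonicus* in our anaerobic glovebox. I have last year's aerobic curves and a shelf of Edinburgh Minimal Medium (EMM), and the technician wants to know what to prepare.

Sterols can stay off the order, since this yeast grows anaerobically without them, potentially at about aerobic speed in EMM at 37 °C. Still, labs get conflicting results with EMM, for reasons unknown, and aerobic curves cannot settle ours. I will rehearse in our glovebox at the practical's temperature, preculturing anaerobically in EMM to the end of exponential phase, then measuring a fresh EMM subculture. Yeast extract with supplements (YES) will be my positive control. If that and aerobic EMM grow but anaerobic EMM stalls, the class gets YES or buffered, supplemented yeast nitrogen base, both already tested.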